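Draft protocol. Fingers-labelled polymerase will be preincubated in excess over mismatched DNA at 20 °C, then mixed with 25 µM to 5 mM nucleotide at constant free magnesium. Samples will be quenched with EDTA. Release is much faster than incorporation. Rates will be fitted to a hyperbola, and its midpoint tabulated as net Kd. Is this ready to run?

Comments. The final step relies on an untested relationship, and errors in such relationships end up in the estimate. Dengue prevalence inferred from blood counts can similarly read high, probably because the calculation assumes away other differences between hospitals. Confirmed diagnoses are needed.

Here the missing confirmation is binding itself, which could appear much too weak. Despite rapid release, the midpoint can exceed net Kd roughly four- to thirteenfold, possibly because a second nucleotide accelerates chemistry. Evidence is limited to one system, so add these checks:

1. Titrate fluorescence using a dideoxy primer, starting at low micromolar nucleotide.
2. Measure stopped-flow binding with both dideoxy and normal primers.
3. Fit binding and quench data globally, and tabulate net Kd and midpoint separately.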